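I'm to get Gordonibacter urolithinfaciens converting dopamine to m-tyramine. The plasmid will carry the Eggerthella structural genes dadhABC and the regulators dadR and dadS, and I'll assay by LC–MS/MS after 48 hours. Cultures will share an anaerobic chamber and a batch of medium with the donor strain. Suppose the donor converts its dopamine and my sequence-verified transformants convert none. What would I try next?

Most people would blame oxygen, but a donor working in the same chamber and medium makes that unlikely.

What bothers me is that I'd be lifting a few parts out of a working system, and choosing them by their names. A gene's name mostly records what it resembles. It says little about whether a neighbour depends on it, so a transfer guided by names can strand partners that nobody has learned to recognise.

Here the chosen parts are the subunits and regulators, and the stranded ones are the rest of the dadh cluster, which probably help to produce the enzyme, mature it and feed it electrons. I could end up rejecting a good host because of an incomplete insert. Its having dehydroxylases of its own is no protection, and even the accessory set from the Eggerthella catechin cluster doesn't support this enzyme.

Adding just the obvious chaperone would repeat my mistake. Activity in Gordonibacter takes five accessory genes: dadhD for a helicase-domain protein, dadhE for a hypothetical protein, dadhF for the TorD-like chaperone, and dadhG and dadhH for two membrane ferredoxins. I'd never have picked the first two, and I'd have insisted on the predicted anchor dadhC, which is dispensable.

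So the next insert should contain every neighbouring gene that dopamine induces, whatever it's called. I'll build dadhA–I with dadR and dadS, and look for m-tyramine by LC–MS/MS. If I need something smaller, I'll start from the active construct, remove one gene at a time, and retest any deletions that I combine.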